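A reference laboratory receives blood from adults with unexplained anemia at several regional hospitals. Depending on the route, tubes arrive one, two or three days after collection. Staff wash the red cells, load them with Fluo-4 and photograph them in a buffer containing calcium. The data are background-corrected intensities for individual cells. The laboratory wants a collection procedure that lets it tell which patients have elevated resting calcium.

At a given dye loading, brightness tracks internal calcium, which settles where inward leak equals ATP-driven extrusion. That balance is reached in the assay buffer, after the plasma has been discarded. Transport therefore needs chiefly to preserve the membrane and the fuel supply.

Warm heparin preserves plasma calcium, yet lets metabolism drain glucose and ATP. Leak increases and extrusion probably weakens, so the balance shifts upward. Warm EDTA fails too, since chelation supplies no fuel.

Cooling slows consumption, while citrate-phosphate-dextrose-adenine (CPDA) supplies nutrients. Either can hold the baseline for roughly three days, and combining them gives a margin. Hence, fill CPDA tubes to volume, refrigerate at once and ship at 4°C, unfrozen, alongside healthy blood.

Because returning calcium can cause a temporary overshoot, wash and load with glucose and calcium, then read at a fixed time on the plateau. Because burst cells go uncounted, measure hemolysis.

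This reasoning has sparse support, and outcomes vary across laboratories. Simulate transport with patient and control blood, calculating drift = (stored signal / same donor's fresh signal) − 1 at 24, 48 and 72 hours. Accept only routes whose drift is minor against the elevation sought.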